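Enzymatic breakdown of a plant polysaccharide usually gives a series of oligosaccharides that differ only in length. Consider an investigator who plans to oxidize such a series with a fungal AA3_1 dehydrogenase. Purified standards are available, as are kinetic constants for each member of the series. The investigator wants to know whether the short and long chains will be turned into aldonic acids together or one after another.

The order of consumption is determined by offering the substrates together. Separate assays can mislead: the dehydrogenase TmXdhA has almost the same kcat/KM for cellobiose, cellotriose and cellotetraose, and gives similar individual progress curves, yet it oxidizes cellotetraose fastest from their mixture. This unexplained bias is documented for that one enzyme on linear chains of two to four residues, so other systems must be examined directly.

Combine the sugars at equal molarity, for example 5 mM each, under the intended conversion conditions. Set up each sugar separately as well, keeping the same amount of enzyme per mole of total sugar, and run everything in triplicate. After 1, 3, 7 and 24 hours, measure each substrate and its acid against standards by hydrophilic interaction chromatography with evaporative light scattering detection. The separation takes effort, but the quicker alternative of mass spectral peak ratios exaggerates conversion.

For each sugar, calculate the fraction converted as one minus the ratio of remaining to initial concentration. Because these fractions all approach one at completion, rank the chains using mixture samples taken partway through.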